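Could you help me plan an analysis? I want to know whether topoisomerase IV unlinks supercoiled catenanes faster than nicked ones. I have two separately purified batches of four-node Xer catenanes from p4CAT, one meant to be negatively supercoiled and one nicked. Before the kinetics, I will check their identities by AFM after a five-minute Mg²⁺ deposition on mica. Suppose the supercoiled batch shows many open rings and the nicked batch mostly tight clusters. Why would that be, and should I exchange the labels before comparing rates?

Leave the labels alone for now. These catenanes can look more open when negatively supercoiled and more clustered when nicked, so relabelling by appearance could invert your conclusion about the enzyme.

A closed ring can exchange writhe for twist while conserving linking number, and even an unlinked plasmid can lack most of its expected crossings after Mg²⁺ deposition. Why the order reverses in catenanes is less certain. Right-handed linking may induce a positive loop that folds the large ring when nicked but is opposed by negative supercoiling. Alternatively, gathering the crossings together may free the rest of a relaxed chain. Your separate purifications could contribute too.

1. Start from one supercoiled batch. Nick half, take the rest through the same treatment without enzyme, and clean both identically.
2. Verify this pair on a gel with standards, running your original batches alongside.
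3. Deposit about 5 ng of each reference in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes. Expect to sacrifice writhe and still see many clusters.
4. Wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂, scanning at 0.5–1 nm per pixel.
5. Hide the sample names and score about 100 molecules of each over three depositions. Count crossing regions and their branches to class shapes as open, taut, clustered, bow-tie or unclassified, including molecules you cannot trace.
6. Record link type separately. Correctly resolved crossings remain valid for this, because deposition cannot pass one duplex through another.
7. Accept compactness as a sign of supercoiling only if the supercoiled reference is clearly more compact. Failing that, you can try a 30-minute deposition in the nickel buffer. It retains more writhe, but you would have to test whether it distinguishes your pair.

Run the kinetics on the matched pair, and assign each rate to the state shown by the gel.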